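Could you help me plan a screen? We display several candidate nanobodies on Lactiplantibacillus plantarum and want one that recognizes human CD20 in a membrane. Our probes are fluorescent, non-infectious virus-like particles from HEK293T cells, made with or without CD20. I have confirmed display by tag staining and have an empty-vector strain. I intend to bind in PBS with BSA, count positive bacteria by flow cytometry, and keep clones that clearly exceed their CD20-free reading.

A bacterium turns fluorescent either because its nanobody catches CD20 or because something else on the particle sticks to it. Budded particles carry producer-cell glycoproteins, which probably bind bacterial lectins, and BSA leaves those sites open. Particles lacking the target can stick more than those carrying it, so your blank could overstate background and make you discard good clones.

Before screening, add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to PBS with 2% BSA as a competitor. Match the stocks by core protein content. Test both particle types on a candidate and on the empty-vector strain, with and without sugar. Start with 4–5 hours at 4°C, then wash, fix and read.

Look for CD20-free binding to fall severalfold to a similar level on both strains while CD20 capture holds. Support for this comes from L. rhamnosus with HIV-1 particles, so your pilot must establish whether it transfers. If sticking persists, titrate the sugar or try another competitor.

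Rank clones by display minus empty-vector signal with CD20 particles in sugar, and report all four readings.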